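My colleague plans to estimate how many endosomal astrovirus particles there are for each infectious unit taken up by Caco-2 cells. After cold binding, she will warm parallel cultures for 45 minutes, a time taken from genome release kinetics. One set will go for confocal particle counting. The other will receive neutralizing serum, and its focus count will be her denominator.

That denominator could be much too small, inflating her ratio. In Caco-2 cells, escape from antibody comes later than measured genome release for at least one human astrovirus, with midpoints near one hour for one monoclonal and two for one serum. She should first follow foci with and without her serum over four hours, confirming that almost none survive it without warming and adjusting the times until warmed samples bracket half-escape. I recommend imaging at that interpolated time and reporting particles per serum-escaped infectious unit.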